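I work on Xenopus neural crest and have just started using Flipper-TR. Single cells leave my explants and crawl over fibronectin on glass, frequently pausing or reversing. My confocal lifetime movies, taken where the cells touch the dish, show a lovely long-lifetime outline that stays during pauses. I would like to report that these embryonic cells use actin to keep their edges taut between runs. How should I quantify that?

Measuring that outline would credit actin with a signal that even adhered lipid vesicles show. Membrane attached to glass has a lifetime roughly 0.25 ns shorter than free membrane. Your slice includes free membrane rising at the edge, which best explains a 1–2 µm rim, whether or not the cell moves.

That figure comes from mammalian cells, so measure yours by segmenting the upper membrane about 3 µm higher. Then arrest actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, confirming that this stops frog cells' edges.

Classify untreated sectors using ±0.2 µm/min, and plot lifetime inward for 10 µm or as far as cell size allows. At each distance, subtract the value from arrested cells of similar shape. Fit slopes beyond the point where the arrested curve levels off, or beyond 2 µm if shapes differ.

Your claim needs a long, roughly linear decline during pauses that disappears on arrest. Quiet edges probably show little besides the rim, though that is an inference. Analyse ruffling pauses separately, as they can retain gradients.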